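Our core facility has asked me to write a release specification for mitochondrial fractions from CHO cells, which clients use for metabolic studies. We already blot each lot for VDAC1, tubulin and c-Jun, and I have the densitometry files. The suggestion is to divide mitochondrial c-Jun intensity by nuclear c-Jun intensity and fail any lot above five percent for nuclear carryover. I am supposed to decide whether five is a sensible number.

Before picking a number, I should ask what the ratio measures. It treats all c-Jun in the pellet as stray nuclear protein, yet c-Jun and Jun-D are mitochondrial residents too in certain human lines. The rule could fail perfectly good lots. Nor can I subtract an allowance, because the mitochondrial share has not been established. I have no evidence either way for hamster cells.

I'll base the specification on histone H3, which tracks chromatin itself. Operators will load 15–20 µg of protein, matched across all three fractions, retain the dye front and blot onto a 0.2 µm membrane. A run will count only if nuclear H3 is strong. Release will require VDAC1 enrichment, weak tubulin, and mitochondrial-lane H3 that is invisible or marginal after prolonged exposure. Lots with definite H3 will go back for a low-speed spin.

The c-Jun cutoff comes out altogether. Anyone wanting a different nuclear marker must first validate it against H3 in our CHO cells, and the certificate will state that other organelles were not assessed.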